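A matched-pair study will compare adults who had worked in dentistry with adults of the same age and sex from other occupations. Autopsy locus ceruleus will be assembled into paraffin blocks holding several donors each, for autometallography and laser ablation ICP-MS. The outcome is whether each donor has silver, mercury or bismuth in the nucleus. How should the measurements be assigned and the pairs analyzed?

Both members of every pair will be stained and mapped, regardless of either result. In this tissue, around half or more of stain-negative donors map one of the metals, usually silver, while stained donors can map none. Matching does not repair this, and screening could make a pair of carriers look like one carrier and one noncarrier.

Each nucleus will be located on the stained section and ablated on the same side of the adjacent section. Runs will include a processing blank and a positive control. Accepted signal must follow the anatomy and exceed the blank, with silver-107 and silver-109 in their natural ratio.

Mapped elements will remain candidates for the contents of any grains. We will attribute grains to silver only if they are lost when a neighboring section is treated with potassium cyanide, under cyanide safety procedures, before staining.

The primary analysis will apply an exact McNemar test to positivity by either method, with each method also reported separately.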